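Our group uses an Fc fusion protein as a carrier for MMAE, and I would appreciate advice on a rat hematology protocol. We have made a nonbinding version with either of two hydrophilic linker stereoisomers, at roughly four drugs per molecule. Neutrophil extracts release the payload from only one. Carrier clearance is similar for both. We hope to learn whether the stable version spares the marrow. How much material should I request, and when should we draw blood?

Request enough for four weekly doses. Ordering for one would confine you to acute toxicity, which apparently follows hydrophobicity, and you could miss the slower injury associated with cleavage.

At 10 mg/kg, six 250 g rats dosed four times need 60 mg of each conjugate, so ask for about 90 mg to cover growth and losses. That dose comes from full antibodies. Adjust it for your carrier's mass to deliver equivalent MMAE, and check tolerability, since the schedule is lightly supported even for antibodies.

First compare nonspecific binding. Incubate fluorescently labeled conjugates in plasma for 96 hours at 37 °C, then look for similar amounts of high-molecular-weight species by size-exclusion chromatography.

Inject intravenously on days 1, 8, 15 and 22, alongside a vehicle group. Draw blood for reticulocytes and neutrophils just before doses two and four, and on day 28. Examine sternal and femoral marrow for both lineages on day 29. Continue even if the first counts are normal. Your answer lies in whether the stable version preserves counts and cellularity better at the end.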